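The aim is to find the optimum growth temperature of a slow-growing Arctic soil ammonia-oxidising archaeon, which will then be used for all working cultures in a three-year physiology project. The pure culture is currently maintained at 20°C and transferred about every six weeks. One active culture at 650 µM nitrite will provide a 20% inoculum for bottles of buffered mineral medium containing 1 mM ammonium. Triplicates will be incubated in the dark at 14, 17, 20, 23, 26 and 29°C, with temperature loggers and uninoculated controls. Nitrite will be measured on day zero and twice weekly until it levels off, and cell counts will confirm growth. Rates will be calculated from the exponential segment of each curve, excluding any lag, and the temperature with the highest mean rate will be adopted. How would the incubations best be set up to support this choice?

A 20% inoculum brings in 130 µM nitrite, along with the cells that made it. With about 1 mM ammonium available, nitrite can rise only about eightfold, and the population likewise. That is three doublings, of which perhaps two will fall in a usable exponential segment.

The starting nitrite is easy to account for because I measure it on day zero. The buffer should handle the acid produced, the loggers will expose incubator drift, and uninoculated bottles will show background changes in the medium. Twice-weekly sampling is ample for an organism transferred every six weeks.

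But can two or three doublings show that a temperature supports growth indefinitely? Every bottle begins with enzymes, ribosomes and membranes made at 20°C, and after two doublings that material could still be a quarter of the total. Somewhat above the sustainable optimum, those enzymes may run faster while damage accumulates over several generations. The cells could exhaust the ammonium before they falter. Counts would rule out oxidation without division, but they would also rise in a culture that divides twice and would later fail. Excluding the lag does not help, because the misleading part would be the early, fast growth itself.

I could therefore get tight triplicates favouring 26°C, move every working culture there, and watch them weaken over the following transfers. I cannot tell whether this strain behaves that way, but the single passage would look much the same whether it did or not. A smaller inoculum would add generations, while a transfer would also show whether the rate holds. A few extra months is a reasonable price in a three-year project.

I would start the six temperatures as planned, then transfer each growing culture at about 650 µM nitrite into fresh medium at its own temperature, twice, using 5% inocula. Each transfer adds over four doublings. I would adopt the temperature with the highest rate sustained across those two passages, supported by the counts, and keep the stock at 20°C until then.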